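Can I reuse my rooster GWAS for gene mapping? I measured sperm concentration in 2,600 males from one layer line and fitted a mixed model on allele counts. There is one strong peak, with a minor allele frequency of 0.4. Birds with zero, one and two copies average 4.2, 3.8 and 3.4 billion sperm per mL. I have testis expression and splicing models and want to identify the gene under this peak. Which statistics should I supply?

Transcript abundance and splicing often track allele dosage even when fertility drops only with two copies. In that situation, heterozygotes resemble the unaffected homozygotes, additive testing loses signal, and it pays to supply recessive statistics to the gene analyses.

Your heterozygotes sit at 3.8, exactly halfway between 4.2 and 3.4, and all three genotypes should be well represented at that allele frequency. This locus acts additively, so use the statistics you already have. Recessive coding would merge groups that really differ and cost you power.

Align the effect alleles with your prediction weights, then run S-PrediXcan on the unthresholded additive results. Include both expression and splicing, correcting genes and intron clusters separately by Bonferroni. Run coloc.abf on the same statistics, in a window sized to your line's linkage disequilibrium, and retain significant genes with PP.H4 above 0.8.

Finally, add the best colocalized variant as a covariate to see whether the peak vanishes, and plot the molecular phenotype by genotype to establish direction. Tightly linked genes may remain indistinguishable.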